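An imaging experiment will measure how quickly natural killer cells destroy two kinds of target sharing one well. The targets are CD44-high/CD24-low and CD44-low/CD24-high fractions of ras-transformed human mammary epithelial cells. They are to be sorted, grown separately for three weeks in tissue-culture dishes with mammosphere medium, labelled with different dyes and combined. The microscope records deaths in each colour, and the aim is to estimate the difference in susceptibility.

A dye records only which dish a cell came from. Let S and N be the killing probabilities of stem-like and non-stem cells, and let p be the proportion of the stem-like dish that is now non-stem. Assuming those cells respond like other non-stem cells, observed killing is (1 − p)S + pN. Subtracting N gives a measured difference of (1 − p)(S − N).

Sorting minimises p only at the start. In mammosphere medium, attached stem-like cells generate CD24-high epithelial progeny within a fortnight, raising p. Sorted non-stem cells meanwhile die, removing the reference for N.

The expansion must therefore keep p small and both populations alive. After sorting above 99.5% purity, grow both attached in DMEM:F12 (1:1) containing 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. This can hold both phenotypes for around a month.

Because experience elsewhere is mixed, measure p yourself by CD44/CD24 staining against parental cells, weekly and on imaging day, and check the non-stem dish alongside.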